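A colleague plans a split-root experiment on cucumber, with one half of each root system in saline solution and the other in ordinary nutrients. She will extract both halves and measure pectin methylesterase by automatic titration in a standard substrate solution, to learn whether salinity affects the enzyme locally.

Both extracts enter the same solution, so the titrator never sees the salt difference between compartments. In Arabidopsis, extract activities match even though salt boosts gel-assay readings and strengthens de-esterification signals in the seedlings' soluble pectin. She should check whether cucumber behaves likewise. Have her run one control extract on pectin gels with and without 100 mM added NaCl, then dot-blot water-soluble wall pectin from both root halves using 2F4, with calcium, and LM18. Approve the plan with those additions, since equal titration rates alone cannot exclude a local effect.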